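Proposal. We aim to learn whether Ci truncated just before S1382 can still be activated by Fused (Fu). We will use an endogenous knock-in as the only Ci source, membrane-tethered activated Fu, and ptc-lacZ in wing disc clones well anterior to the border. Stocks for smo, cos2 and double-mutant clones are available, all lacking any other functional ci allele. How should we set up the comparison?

Review. Residual wild-type Ci cannot mask the phenotype, since the knock-in is the only source.

The open choice matters because one option removes a regulator from a protein that has already lost part of its input. Such combinations can alter the response itself, so the apparently most sensitive assay may answer a different question. Choosing cos2 clones to block processing would pair loss of Cos2 with loss of a Fu site, and could make an activatable truncation look inert or repressed.

Fu stimulates intact Ci strongly without Cos2, but variants missing a site cluster stay level or, often, decline. The mechanism is unknown, and the evidence is limited. Make smo clones retaining Cos2 your primary test, with smo cos2 clones alongside. Measure both with and without activated Fu, include dose-matched wild-type Ci throughout, and analyse two-sided. Because truncation removes more than one serine, confirm any attribution to S1382 with a point mutant.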